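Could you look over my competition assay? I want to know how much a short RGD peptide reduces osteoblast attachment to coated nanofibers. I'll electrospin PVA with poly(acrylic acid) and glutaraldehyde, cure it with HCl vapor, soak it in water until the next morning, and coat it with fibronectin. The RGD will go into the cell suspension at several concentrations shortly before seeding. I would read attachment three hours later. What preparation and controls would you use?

Your water soak is fine. The time to replace it is when a short peptide is blended into these fibers to provide adhesion. That peptide slowly washes out, so those membranes need a first soak of 12 hours in 1 M NaOH, followed by medium washes. Your RGD arrives with the cells and is meant to be in solution, and your fibronectin goes on after soaking. Neither can be lost in that bath.

Cure and soak all the membranes together, rinse until the pH is stable, and coat with fibronectin at 10 µg/mL. Keep some uncoated to establish background attachment.

Divide one cell suspension among your RGD concentrations, a vehicle control and an inactive control peptide. Use serum-free medium during the assay so that serum proteins don't supply additional binding sites. At three hours, shake the plates at 50 rpm for 10 minutes, draw off the loose cells, and measure those remaining relative to the vehicle control.

Prepare the membranes with water as you proposed, and run the series.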